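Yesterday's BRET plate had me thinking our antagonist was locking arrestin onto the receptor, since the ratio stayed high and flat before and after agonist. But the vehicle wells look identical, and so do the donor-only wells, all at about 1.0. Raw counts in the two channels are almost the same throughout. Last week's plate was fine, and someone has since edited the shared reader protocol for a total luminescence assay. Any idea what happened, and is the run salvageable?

My bet is that the edited protocol now reads both channels without emission filters, or through the same one. Measuring the same light twice gives a ratio of 1.0 whatever the biology. The donor-only wells are the giveaway, since they have no acceptor and should read well below that.

If so, the BRET data aren't salvageable, because the wavelengths were never separated. The counts can tell you about donor expression, but nothing about your antagonist's effect on arrestin.

- Compare the settings stored in yesterday's data file with last week's. Look for an open or duplicated filter position.
- Restore last week's filters, gain and integration time. Typical filters are about 480 and 530 nm for Rluc with YFP, or 460 nm and a 610 nm long-pass for NanoBRET.
- If the settings match, check whether someone physically swapped the filters or optic module.
- Before running a full plate, read a few donor-only, vehicle and agonist wells. The donor-only ratio should return to last week's value, and agonist should rise above vehicle.

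Yesterday's plate with fresh substrate may do for checking the optics, but use fresh cells for the real repeat, since the agonist response will have passed. Once it works, save a copy of the protocol under your own name and lock it if the software allows.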